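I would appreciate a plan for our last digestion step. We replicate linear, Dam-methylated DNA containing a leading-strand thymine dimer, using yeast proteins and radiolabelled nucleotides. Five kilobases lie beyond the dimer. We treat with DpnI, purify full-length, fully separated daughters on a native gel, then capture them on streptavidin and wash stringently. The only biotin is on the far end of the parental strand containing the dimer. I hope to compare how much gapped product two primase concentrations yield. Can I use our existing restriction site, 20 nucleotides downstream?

Yes, use the site you have. A nearby cut overestimates re-priming when the digest contains lagging-strand daughters, some of which resist cleavage just past the lesion position. Such mixtures need additional sites farther out. Your biotin, however, is on the damaged parental strand, and the daughters have separated before capture. The lagging-strand daughter inherits the other parental strand and leaves in the wash.

Split each captured sample in two. Digest one half with the duplex-specific enzyme and incubate the other in buffer alone. Recover the DNA under conditions that preserve base pairing, run a native gel, and measure the full-length signal remaining after digestion. Normalise for total replication and recovery before comparing primase concentrations.

Process biotinylated, undamaged template alongside to check that cutting is complete. Include a reaction lacking an essential origin-firing factor to reveal labelling unrelated to replication.

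Gaps too short to protect the site will be missed, so describe your measurement as a lower bound. Rebuilding the template with more distant sites would sacrifice further genuine products to remove a contaminant that you have already washed away.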